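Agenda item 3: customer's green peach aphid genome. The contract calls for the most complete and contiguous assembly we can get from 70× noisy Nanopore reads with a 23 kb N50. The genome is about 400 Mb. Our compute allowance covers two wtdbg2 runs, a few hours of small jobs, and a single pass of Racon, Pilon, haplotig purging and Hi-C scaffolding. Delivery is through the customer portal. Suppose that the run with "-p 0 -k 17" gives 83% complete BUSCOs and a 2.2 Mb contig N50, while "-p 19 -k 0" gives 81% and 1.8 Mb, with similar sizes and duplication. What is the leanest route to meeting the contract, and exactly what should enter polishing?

Your two runs share reads and an assembler, and differ in how they seed alignments, one using plain k-mers and the other homopolymer-compressed ones. The first leads on both measures, but two BUSCO points in unpolished Nanopore sequence could simply reflect indels disrupting gene prediction. More importantly, totals do not tell you whether the assemblies break in the same places. Different seeds recover different overlaps, so the weaker assembly probably spans some gaps in the stronger one.

Discarding it would waste those joins. Racon and Pilon mainly correct existing sequence, purging removes redundancy, and Hi-C orders contigs across gaps without filling them. Since the contract asks for the best completeness and contiguity you can get, the second assembly is worth using. Whole-genome alignment and quickmerge should fit your few hours at 400 Mb, and must come before your only polishing pass so that imported sequence is corrected too.

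Merging could inflate duplication, but the inputs have similar sizes and duplication, overlap merging does not simply pool their contigs, and purging is still to come. False joins at repeats are the more serious risk, because they improve N50 while barely affecting BUSCO. Long, unique anchors limit that risk.

Both runs could also share a collapsed repeat or misjoin, so their agreement is no proof of correctness. Choosing just one would not avoid that fault, however, and your planned Hi-C step provides independent evidence against large structural errors.

Merge the two consensus assemblies with quickmerge, using the "-p 0 -k 17" assembly as the backbone and the other to bridge it. Require unique alignments of at least 10 kb and anchor contigs of about 1.8 Mb or more. Send that single merged assembly, including unmerged backbone contigs, through Racon, Pilon, purging and Hi-C. I am fairly confident contiguity will improve, though any completeness gain may be small.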